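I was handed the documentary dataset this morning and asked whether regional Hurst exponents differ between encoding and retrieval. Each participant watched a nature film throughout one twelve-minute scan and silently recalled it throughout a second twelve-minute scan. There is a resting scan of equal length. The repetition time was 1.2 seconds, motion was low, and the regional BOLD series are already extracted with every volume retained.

If I rushed to blame a high retrieval exponent on processing, I could throw away a real effect. That worry belongs to phases lasting seconds, which must be cut from many trials and joined. Joining generally raises H above the intact run, and I would then need similarly segmented rest as a reference.

Here each phase fills its own scan. I have 600 consecutive points per condition and nothing to join, so ordinary detrended fluctuation analysis on the intact runs is right, with intact rest as the baseline. Chopping up rest would only create a mismatch.

I will demean each regional series, sum it cumulatively, remove a quadratic within windows of size s, and compute the root-mean-square residual F(s). I will fit log F against log s over a range that is straight in all three conditions. Then I will compare slopes within participants for each region, correcting for the number of regions. As a routine check, I will confirm that randomly reordered time points give about 0.5.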